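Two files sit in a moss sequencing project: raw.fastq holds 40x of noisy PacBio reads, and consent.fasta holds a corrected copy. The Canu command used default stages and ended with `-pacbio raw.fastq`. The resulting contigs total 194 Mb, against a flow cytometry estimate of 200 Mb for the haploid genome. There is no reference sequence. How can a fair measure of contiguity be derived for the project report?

Canu's input was raw.fastq, so it performed its own correction. The fragmentation that can follow substituting CONSENT reads therefore does not apply, and these contigs can be summarized as usual.

Contigs end where coverage fails or repeats prevent a join, and some sequence never assembles. Measuring against assembly length would reward such omissions, so use genome size. Sort contigs from longest to shortest and add their lengths until you reach 200/2 = 100 Mb. The last contig's length is NG50. Report it alongside the 194 Mb total.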